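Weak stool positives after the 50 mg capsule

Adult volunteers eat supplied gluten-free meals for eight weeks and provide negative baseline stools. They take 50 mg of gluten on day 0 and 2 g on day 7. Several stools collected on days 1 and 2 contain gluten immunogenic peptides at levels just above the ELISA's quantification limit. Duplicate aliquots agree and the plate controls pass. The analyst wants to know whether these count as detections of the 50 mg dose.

Count them as detections of the 50 mg dose.

The source of a weak positive is in doubt when a gram-scale dose or an ordinary diet came shortly before the test dose. Peptides from such an intake can reappear a week or more later, even after several negative days, at levels resembling a fresh small dose. Here, ordinary eating ended eight weeks earlier, and the 2 g capsule was swallowed after these stools were collected. Neither explains the readings.

Proceed with the normal analysis:

1. Calculate the time from capsule to stool. Days 1 and 2 fit the provisional window of 0.5–3 days for 50 mg.
2. Apply the assay's usual cutoff. Low concentrations are expected after so little gluten.
3. Score each volunteer as detected if any stool in that window is positive.
4. Divide the number detected by the number who provided stools in the window, and report this proportion with a confidence interval.

These results need no indeterminate category or carryover correction.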